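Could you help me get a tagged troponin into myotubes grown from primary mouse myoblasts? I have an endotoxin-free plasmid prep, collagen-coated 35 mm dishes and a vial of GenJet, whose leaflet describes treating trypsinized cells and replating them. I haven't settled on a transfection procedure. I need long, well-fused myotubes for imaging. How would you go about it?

Endotoxin is the usual fear with primary cells, but your prep takes care of that.

What catches my eye is that the leaflet would have you uproot cells shortly before you need their best performance. Living cells answer such treatment quickly, often at the expense of their normal functions. People who sequence RNA meet this when they dissociate tissue: even on ice, the cells make stress transcripts that then look native. In your dishes, trypsin and concentrated polymer would be the provocation, and poor fusion might make a good isolate or construct look useless.

In the C2C12 myoblast line, GenJet's suspension method gives only a few small, dim myotubes, probably because of stress. Waiting to transfect mature myotubes fails too. What works there is transfecting an intact monolayer and differentiating it the same day, so start with that.

Grow the cells to about 95% confluence. Combine 2 µg plasmid and 8 µL GenJet in 200 µL serum-free DMEM for 15 minutes. Swap the culture medium for another 200 µL of serum-free DMEM, add the complexes, and incubate for 20 minutes at 37°C. Add 2 mL growth medium and differentiate after 3.5 hours.

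I can only suspect that primary cells behave alike, so pilot this beside suspension-transfected and untransfected dishes, comparing fusion and fluorescence in five random fields each.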